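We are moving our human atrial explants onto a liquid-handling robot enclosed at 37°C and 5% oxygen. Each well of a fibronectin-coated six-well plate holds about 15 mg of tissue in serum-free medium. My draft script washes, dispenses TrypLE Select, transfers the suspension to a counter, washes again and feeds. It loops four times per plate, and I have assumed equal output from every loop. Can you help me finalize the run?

Put a fibronectin recoat, at 10 µg/mL for 30 minutes, inside the loop so that it follows every harvest after which the tissue stays. Your draft assumes that the original coating survives, but about seven minutes of TrypLE seems enough to remove it. With no serum to replace it, cells can keep leaving the tissue and still fail to populate the well. Extra washes cannot fix that, and their own matrix may not be enough.

Program the following sequence.

1. Withdraw the medium and wash with calcium- and magnesium-free saline.
2. Dispense 1× TrypLE Select and hold at 37°C until the cells release, for no more than roughly seven or eight minutes.
3. Dilute the suspension and transfer it. Rinse slowly against the wall so that the explants stay put.
4. Dispense 10 µg/mL fibronectin in saline and wait 30 minutes at 37°C. Try about 1 mL per well, confirming that it covers both plastic and tissue.
5. Remove the solution, add complete serum-free medium and return the plate to incubation.
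6. Trigger the next loop near confluence. With uninterrupted temperature and oxygen control, that may take only two to five days, though you should allow a week.

If the wait ties up the deck, you can instead feed with medium containing 10 µg/mL fibronectin.

Image the wells between loops. You want a widening border of spread cells. If you see aggregates, or a time-lapse shows cells venturing out and turning back, investigate adhesion before blaming the specimen.

The mechanism is unproven, and the size of the benefit on your robot is unknown. During commissioning, give equal tissue masses from several donors to your draft script, the recoating script and the supplemented feed. Set production targets from viable cells per milligram and the ratio of loop two to loop one. For any plate on the draft script, count only on the first loop.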